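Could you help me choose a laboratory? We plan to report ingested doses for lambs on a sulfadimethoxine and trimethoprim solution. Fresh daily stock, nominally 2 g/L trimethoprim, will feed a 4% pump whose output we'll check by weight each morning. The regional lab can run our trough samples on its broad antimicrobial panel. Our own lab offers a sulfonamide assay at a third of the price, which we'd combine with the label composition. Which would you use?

Pump accuracy is the usual concern, but your morning weighing covers it. What separates these options is that the cheaper one treats a ratio fixed at the factory as still true after dilution and plumbing. Compounds of unequal solubility can part company on that route, and measuring the one that travels well conceals the loss.

With stock like yours, sulfadimethoxine can be on target while only around 5% of the trimethoprim arrives, probably owing to precipitation. You could end up describing combination treatment in lambs that drank little besides sulfonamide.

Use the regional lab, after confirming that its panel quantifies both drugs, including trimethoprim far below target. Each needs its own measurement at the trough, even if the product contains organic diluent and the new stock looks perfectly mixed. Send stock and water from several troughs, collected before each renewal and roughly 1, 4, 8 and 12 hours afterwards, and calculate the two doses separately from those trough concentrations and water intake.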